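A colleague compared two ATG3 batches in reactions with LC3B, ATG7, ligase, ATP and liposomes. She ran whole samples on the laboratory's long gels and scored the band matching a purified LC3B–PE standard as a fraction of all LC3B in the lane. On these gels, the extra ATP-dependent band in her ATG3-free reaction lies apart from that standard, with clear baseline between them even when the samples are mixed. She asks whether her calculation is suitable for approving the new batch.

Keep the whole-reaction calculation and use it to compare the batches. The concern with this assay is that ATG7 and ATP make AMPylated LC3B, a soluble intermediate that can share a gel position with lipidated LC3B. When they overlap, the apparent yield is too high, and pellet and supernatant must be analysed separately.

Her gel already separates them. The reaction lacking ATG3 can make the intermediate but cannot attach LC3B to lipid, and its extra band is distinct from authentic conjugate. Seeing that separation in a mixed sample also excludes uneven migration between lanes. Ultracentrifugation is therefore unnecessary for this comparison.

She can finish the assessment in five steps.

1. Use an unsaturated image with band intensities inside the stain's linear range.
2. Draw the product boundary around the band aligned with LC3B–PE, ending it at the baseline between neighbouring peaks. Apply the same rule to both batches.
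3. Subtract local background and integrate every LC3B species in each lane.
4. Compute **% lipidated = 100 × LC3B–PE band / sum of all LC3B bands**. Any resolved intermediate stays in the denominator, since it is part of the protein supplied.
5. Compare independently assembled reactions at matched ATG3 concentration and incubation time, using the same liposomes and other proteins. Approve the new batch if it falls within the laboratory's usual tolerance.

As with any enzyme batch check, the chosen time should precede the plateau, because a weaker preparation may eventually reach the same yield. She should file the image of the mixed sample with the batch record, since it documents why the product measurement is specific. That evidence applies to this gel recipe and these running conditions, so the separation would need confirming if the laboratory changed either.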